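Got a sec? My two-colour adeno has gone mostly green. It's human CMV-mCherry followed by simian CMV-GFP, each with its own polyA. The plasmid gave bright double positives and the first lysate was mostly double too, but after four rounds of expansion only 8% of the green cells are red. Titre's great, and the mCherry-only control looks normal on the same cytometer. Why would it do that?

Most likely the two CMV promoters have recombined, deleting the mCherry between them. Human and simian CMV promoters aren't identical, but their short shared stretches are probably enough, even with different polyAs. In the same orientation, a crossover leaves one hybrid promoter driving GFP. Even a rare deletion can take over during expansion if it grows faster, which fits your great titre.

To check, PCR across both cassettes using primers in unique flanking sequence, comparing the plasmid, first lysate and current stock. A shorter product that increases with passage supports deletion, and sequencing it will show whether the junction lies in the promoters. PCR favours short products, so don't read band intensity as a proportion. If it's full length, sequence it for an inactivating change in mCherry or its promoter.

Stop expanding this stock and plan to rebuild. As a stopgap, plaque purify from the first lysate or rescue again from the plasmid, screen several clones for both colours, and bank a seed. Expand as little as possible, because the deletion can recur and may dominate within about three passages. Check each batch by flow at low MOI, since coinfection can hide defective genomes.

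The lasting fix is to remove the repeated sequence. Replace one promoter with an unrelated one such as EF1 alpha and use different polyAs, or use one promoter driving mCherry-2A-GFP. Check the genome length too, because approaching or exceeding 105% of wild type strongly favours deletions. Verify either design at the passage you'll use by digesting viral DNA alongside the plasmid, looking for new bands or a weakened mCherry fragment.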